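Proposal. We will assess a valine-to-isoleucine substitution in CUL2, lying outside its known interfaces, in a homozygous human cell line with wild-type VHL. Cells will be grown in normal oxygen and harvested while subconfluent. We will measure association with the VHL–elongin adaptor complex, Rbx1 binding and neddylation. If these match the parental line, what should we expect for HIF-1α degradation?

Review. The prediction concerns what a machine accomplishes, whereas the measurements concern whether it is ready to start. Whenever further steps separate a marker from an outcome, some marker-positive cases may never get there. In mouse prostate lesions driven by MYC, for instance, the surrounding smooth muscle vanishes ahead of invasion, and treating its loss as invasion promotes lesions that are still confined.

A complete, neddylated CUL2 complex is likewise only partway to destroying HIF-1α. Turnover may well be normal, but any error here will favour calling a defective allele harmless.

There is a specific reason for caution. In the related scaffold CUL3, a conservative change outside recognised interfaces can impair degradation without disturbing any of these readouts, seemingly by reducing the adaptor's binding to substrate. That single example cannot tell us what CUL2 will do.

I recommend two additions. Immunoprecipitate VHL from both lines after a short proteasome block, check that HIF-1α inputs are comparable, and report substrate per recovered VHL. Also deplete CUL2 and VHL separately, without the inhibitor. If the variant is neutral, binding should match the parent's and HIF-1α should climb from a similarly low baseline. If it starts high and barely moves despite good depletion, suspect an inactive ligase and confirm by measuring half-life and mRNA.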